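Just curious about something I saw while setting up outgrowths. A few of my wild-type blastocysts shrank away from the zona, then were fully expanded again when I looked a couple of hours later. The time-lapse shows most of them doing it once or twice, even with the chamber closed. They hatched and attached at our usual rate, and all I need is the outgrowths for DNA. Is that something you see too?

That's normal, and it shows up routinely in time-lapse recordings of mouse blastocysts. As fluid accumulates and pressure builds, the seal between trophectoderm cells briefly gives way, often around a dividing cell. The cavity leaks, then the junctions reseal and it pumps back up over the next few hours.

One or two collapses with full recovery, followed by your usual hatching and attachment, give you no reason to change anything. The DNA won't be affected, so use those embryos along with the rest. If one happens to be collapsed when you're choosing which to plate, give it two or three hours before writing it off.

When you harvest, rinse the outgrowths with PBS before lysis, since carried-over serum medium can inhibit the PCR.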